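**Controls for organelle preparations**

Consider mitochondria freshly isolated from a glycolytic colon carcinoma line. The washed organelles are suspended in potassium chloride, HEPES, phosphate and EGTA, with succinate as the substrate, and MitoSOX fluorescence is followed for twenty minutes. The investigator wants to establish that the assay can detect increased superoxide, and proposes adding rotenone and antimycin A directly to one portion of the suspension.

Rejecting this control because the source cells are glycolytic would be a mistake. Weak responses can occur when intact glycolytic cells receive these inhibitors for hours with glucose available, probably because glucose sustains ATP and antioxidant defenses. Such cells may need treatment in glucose-free medium, although findings differ among laboratories. Washed mitochondria in succinate buffer have neither glucose nor cytosolic glycolysis. Add the inhibitors to the ordinary buffer as proposed, and verify that fluorescence rises faster than in a portion given solvent alone.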